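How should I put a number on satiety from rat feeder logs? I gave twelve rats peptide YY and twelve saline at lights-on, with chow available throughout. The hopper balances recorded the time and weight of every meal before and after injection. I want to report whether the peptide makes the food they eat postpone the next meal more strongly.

**Best answer:** Most people divide each interval by the preceding meal's size, but that ignores food left from earlier meals and confuses baseline waiting with fullness-dependent delay. Estimate fullness instead, starting from zero after a long pause:

fullness = max(0, √(previous fullness) − k × gap/2)² + meal grams

Here, gap is the time between meals, and k is one shared emptying constant, chosen to predict held-out saline intervals best. Regress each following interval on this end-of-meal fullness with `interval ~ fullness * group + (1 | rat)`, separating light from dark. Compare slopes and predicted intervals at matched fullness.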